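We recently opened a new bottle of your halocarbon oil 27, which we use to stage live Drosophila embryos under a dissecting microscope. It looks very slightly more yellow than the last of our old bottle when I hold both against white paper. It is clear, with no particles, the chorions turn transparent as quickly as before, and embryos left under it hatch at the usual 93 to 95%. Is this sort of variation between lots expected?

Yes, a very slight difference in tint between lots is unsurprising, and nothing you describe suggests a problem. The oil is clear, it makes the chorions transparent as quickly as before, and 93 to 95% hatching is what you would expect from healthy embryos. Those are the checks that matter for staging, so carry on using it as usual.

Some of the difference may also come from the comparison itself. In a full bottle you can be looking through more oil than in the last of an old one, which makes any faint colour look stronger. If you are curious, put equal depths in two identical glass tubes and look at them against white paper.

Keep the bottle tightly capped at room temperature and out of direct sunlight, and note the lot number and opening date. It helps to pour a little into a dropper bottle for daily use, so that yeast and water from the plates never get into the main supply. It would only be worth querying the lot if the oil became cloudy, darkened noticeably or started to reduce hatching.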